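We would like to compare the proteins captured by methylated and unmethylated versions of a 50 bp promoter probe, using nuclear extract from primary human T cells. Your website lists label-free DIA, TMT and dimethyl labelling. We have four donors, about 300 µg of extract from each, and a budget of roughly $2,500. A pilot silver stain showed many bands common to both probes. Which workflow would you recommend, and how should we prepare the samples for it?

I would recommend label-free DIA on eight pull-downs, one methylated and one unmethylated per donor. It handles small samples well and avoids labelling costs. Eight runs often fit your budget at academic rates, but confirm the quote first. TMT is useful if instrument time is limiting, although it can compress ratios. Dimethyl labelling is economical, needing four paired runs, but usually gives less depth.

Shared bands are expected, as methylation readers are often hidden beneath abundant DNA binders.

- Use about 125 µg of extract per pull-down, reserving the rest for validation.
- Immobilise about 50 pmol of annealed, biotinylated probe on 10 to 20 µl of magnetic streptavidin beads, checking that both probes load equally.
- Bind for two hours at 4 °C in HEPES buffer with 150 mM NaCl, 0.1% NP-40, 1 mM DTT, protease inhibitors and about 3 µg of poly(dA-dT).
- Wash three times in binding buffer, then three times in plain buffered saline, since detergent interferes with MS. Change tubes at the last wash.
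- Submit the beads for on-bead digestion, agreeing storage and shipping beforehand.

Process each donor's pair together, and request randomised run order and a paired analysis. Enrichment of MBD2 or MeCP2 on the methylated probe is a useful positive control, so check one by western blot using spare extract before committing the donor samples.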